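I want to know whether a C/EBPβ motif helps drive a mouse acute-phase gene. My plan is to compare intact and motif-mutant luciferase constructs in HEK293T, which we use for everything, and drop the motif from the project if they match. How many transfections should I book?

Choose the cells before the number. Mutating an activating C/EBPβ site in HPV18 lowers reporter output about fourfold in HeLa but barely at all in C33A. If missing chromatin remodellers are responsible, your motif could be masked in some hosts too. Labs disagree on the contrast, so test your own cultures. Run about three independent transfections of both constructs in HEK293T alongside liver-derived cells, preferably ones where a known C/EBPβ-site mutation lowers activity. Compare mutant with intact within each line. Keep HEK293T if the drop appears there, and switch if it appears only in the liver cells.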